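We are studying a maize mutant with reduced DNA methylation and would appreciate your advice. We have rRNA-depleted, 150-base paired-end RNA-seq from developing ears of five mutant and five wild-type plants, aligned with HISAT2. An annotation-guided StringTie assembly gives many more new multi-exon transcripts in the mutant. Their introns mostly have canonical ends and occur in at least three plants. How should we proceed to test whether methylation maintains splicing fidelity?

Go back to the alignments and screen each with EASTR before rebuilding the assembly. Reduced methylation can release transposon transcription. HISAT2 and STAR sometimes place an unspliced transposon read across two similar, nearby copies because this removes mismatches. More transposon RNA then means more invented introns, even if splicing is unchanged. Canonical ends, long overhangs and recurrence offer little protection.

The screen works as follows.

1. For each junction, retrieve a 100-base window centered on each splice site.
2. Compare the pair using minimap2, setting k-mer length to 3, minimizer window to 2, chaining score to 25, match to 3, mismatch penalty to 4, gap opening to 12/32 and extension to 2/1. Retain the junction if nothing aligns.
3. Otherwise, make three probes: the middle 30 bases of each aligned segment, and a hybrid of the 15 exonic bases from each side of the junction. Count their end-to-end Bowtie2 hits in the maize genome.
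4. Where similarity reaches at least seven bases to either side of both sites and the starts differ by under 14 bases, flag the junction if both segments map repeatedly or the hybrid maps contiguously.
5. For the remaining junctions, spare probable exon duplications, meaning an offset of at least 43 bases without a hybrid hit. Flag others only when both segments have about ten hits or more.
6. Delete the alignments behind flagged junctions, screen the guide annotation, and rerun StringTie.

Avoid discarding everything that overlaps a transposon, as some of that splicing is real. In plants, expect typically to lose a few percent of unannotated introns and almost no reference transcripts, though your mutant may lose more. Check that removals are mainly unannotated and score badly with a splice predictor suited to plants, and inspect tandem gene families.

Finally, present the flagged fraction by genotype and recount distinct junctions. Your hypothesis rests on whatever excess remains. These calls have little direct experimental backing, so validate the junctions central to your argument.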